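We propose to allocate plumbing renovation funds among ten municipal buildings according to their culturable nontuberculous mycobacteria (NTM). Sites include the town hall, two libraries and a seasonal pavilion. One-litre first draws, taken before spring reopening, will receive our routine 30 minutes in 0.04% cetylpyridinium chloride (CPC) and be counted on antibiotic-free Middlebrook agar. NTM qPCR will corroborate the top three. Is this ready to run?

The ranking rests on equating what remains after a clean-up with the thing sought. Leftovers enlarge such totals, and when they vary between samples they pass for real differences. Something similar troubles comparisons of enzyme variants, where differing amounts of misfolded protein probably enter the measured total and mimic the effect of a mutation.

Here the leftovers are bacteria that withstand CPC. A pavilion idle all winter could win the funds on their strength, while a building yielding more NTM goes without.

Please revise before sampling. With abundant background, CPC and antibiotic-free agar can stop being selective. The highest-counting first draws may be under 10% confirmed NTM, although cleaner taps reach 75% or more. Your qPCR would not catch this, as NTM can flourish in the same stagnant pipes as their competitors.

Budget for heterotrophic plate counts, which signal the problem better, and a fully flushed sample at every tap. Put at least 10% of colonies, selected randomly, through MALDI-TOF with bead-beating extraction and a mycobacterial library. Adjust each count by its own NTM proportion before ranking. Where a low adjusted count accompanies high qPCR, mark the culture as compromised and keep that building under consideration.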